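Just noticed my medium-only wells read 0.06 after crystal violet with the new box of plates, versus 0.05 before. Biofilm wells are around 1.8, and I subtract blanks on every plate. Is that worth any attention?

No, that's fine, and you can carry on with the new box. A shift of 0.01 is about 0.6% of your biofilm signal, far smaller than the usual variation between crystal violet wells, and subtracting blanks on every plate already takes care of it. Both 0.05 and 0.06 are normal backgrounds, and a slight difference in the plastic or rinsing could easily account for the change.

I'd only look again if you saw one of these:

- The blanks keep climbing or regularly exceed about 0.1 to 0.15. In that case, filter the stain and check your rinsing.
- Individual blanks turn distinctly purple, or the medium looks cloudy before staining. That suggests contamination or splashing from neighbouring wells.
- Your usual control strain shifts consistently with the new plates. Check that the surface treatment matches the old box, since that affects attachment.

Jot down the lot number and the date you switched, so you can trace any later change. There's no need to repeat anything.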